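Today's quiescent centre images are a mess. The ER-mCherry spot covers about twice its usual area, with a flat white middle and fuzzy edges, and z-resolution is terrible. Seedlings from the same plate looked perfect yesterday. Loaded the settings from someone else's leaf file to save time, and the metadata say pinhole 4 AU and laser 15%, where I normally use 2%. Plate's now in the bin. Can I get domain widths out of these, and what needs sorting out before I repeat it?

No, I wouldn't take widths from these. The flat white middle is detector saturation from 7.5 times your usual laser power, and the 4 AU pinhole adds out-of-focus light and ruins z-resolution. Both enlarge the spot, and deconvolution can't recover clipped values. If you also recorded a usable wall stain, you might count labelled cells as a rough guide. There's no reason to suspect the seedlings.

Before repeating:

- Reload settings from yesterday's good file, and confirm 1 AU and 2% laser.
- Check what else the leaf file changed, particularly gain, offset, emission window, zoom and z-step.
- Use the range indicator on your brightest root, keeping the peak at about 70 to 80% of maximum, then hold the settings fixed.
- Take z-steps of about half the optical section thickness, and include a wall marker spectrally separate from mCherry, since propidium iodide overlaps it.

Sow today so you can image at the same age, and check whether yesterday's raw files already give you some widths. Measure in the median plane with one rule, such as full width at half maximum, and count cells too. If the first new root still looks broad, check the immersion medium, correction collar and objective cleanliness.

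Save your settings as a named preset, and keep the next plate until you've reviewed the images.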